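Cargo transport assays are meant to reveal which proteins a cell needs for export. Depleting one, SEC23A, barely affects cells making little cargo but clearly slows heavy producers, probably because a related protein copes with light traffic. In general, a component can seem dispensable until the system is busy.

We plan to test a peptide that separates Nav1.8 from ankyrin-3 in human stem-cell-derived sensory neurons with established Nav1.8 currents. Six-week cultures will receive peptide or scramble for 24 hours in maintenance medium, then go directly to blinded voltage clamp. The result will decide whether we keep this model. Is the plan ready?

The plan bases a general decision on idle cells, where lost capacity may cost nothing. Ankyrin corresponds to SEC23A, and channel delivery probably corresponds to cargo load, so we could discard a useful model. Here, however, we must impose the demand instead of sorting cells by it.

In dorsal root ganglion neurons, the peptide lowers conductance after sensitization or injury, but not at rest. The same is only suspected in these human cells, so pilot both states first.

1. Pretreat with peptide or scramble for 24 hours.
2. Give half of each group 250 µM 8-Br-cAMP for 30 minutes at 37°C.
3. Record immediately in 500 nM tetrodotoxin.
4. Confirm that stimulation raises scramble conductance before trusting any negative.
5. Compare peptide with scramble within each state. If the dependence carries over, only stimulated cells should show a reduction.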